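Anyone imaging calcium in the inner ear would assume that a flash which follows injury, fades, and responds to the right drug comes from their indicator. But excised cochlea can do all three with no indicator in it, probably because supporting cells shrink and change how light travels. Calcium responses then look larger and wider than they are.

Behaving as expected does not establish where light came from, since the specimen may have another way of producing it.

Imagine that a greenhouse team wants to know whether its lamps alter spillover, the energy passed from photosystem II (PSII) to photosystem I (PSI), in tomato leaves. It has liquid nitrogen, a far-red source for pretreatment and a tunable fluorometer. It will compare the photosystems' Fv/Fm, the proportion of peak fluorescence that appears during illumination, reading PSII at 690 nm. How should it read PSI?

The team must pick out one glow from tissue containing another with the same time course, and whatever leaks through will be scored as a response. PSI is its indicator, while PSII's direct light resembles the cochlea's own flash. Spillover will read high, and a lamp that merely strengthens PSII emission could seem to increase transfer. There is no indicator to omit here, so the spectrum has to serve as the control.

Neither PSI's peak, at 735–740 nm, nor the farthest red is best. In leaves at 77 K, PSII's faint tail lingers after PSI's band subsides, making the clearest window about 750 nm. For leaves from each lamp, give thirty minutes of weak far-red light, freeze, and measure Fv/Fm every 10 nm from 730 to 780 nm. Read PSI where that value is lowest. Then combine the curve with the peak fluorescence spectrum to fit a smooth PSII tail, and remove its share before comparing lamps.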